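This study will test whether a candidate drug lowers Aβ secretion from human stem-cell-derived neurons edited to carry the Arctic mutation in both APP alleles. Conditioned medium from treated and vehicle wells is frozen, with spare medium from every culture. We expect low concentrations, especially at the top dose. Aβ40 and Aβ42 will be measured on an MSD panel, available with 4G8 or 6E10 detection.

We will run serial dilutions of pooled medium on both panels and select, for each peptide, whichever remains quantifiable furthest with acceptable linearity and spike recovery. Although the mutation alters the 4G8 epitope, excluding that antibody could discard the better assay, since sensitivity also reflects background, accessibility and the peptide forms present. Limited evidence actually favors 4G8 in young Arctic mouse brain, but that ranking may not hold in medium. Drug effects will be expressed relative to vehicle, and absolute concentrations will remain provisional until calibrated against synthetic Arctic peptides.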